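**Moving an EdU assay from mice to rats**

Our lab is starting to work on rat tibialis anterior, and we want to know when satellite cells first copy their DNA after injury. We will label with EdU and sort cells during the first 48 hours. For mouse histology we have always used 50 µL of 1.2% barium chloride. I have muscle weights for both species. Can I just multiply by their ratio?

**Best answer:** You would be scaling up a dose that is poorly suited to your question. In mice, 50 µL wipes out much of the satellite cell pool within a day and postpones division among the survivors. Histology taken later looks fine because the difference fades. For early mouse measurements, 10 µL is preferable, though it still removes around half the cells.

I would expect a similar trade-off in rats, but I cannot give you a validated volume. Treat the weight-scaled equivalent of 10 µL as a first guess, and agree it with your veterinarian because barium is also systemically toxic.

Pilot that volume and a smaller one at 18 and 48 hours, with anaesthesia, analgesia and uninjured controls. For each, divide sorted cells per injured muscle by the uninjured yield, then confirm the loss on Pax7-stained sections. Look along the muscle for spared regions, and improve placement before injecting more.

Choose the smallest volume that injures reliably, hold it constant, and show total cell numbers beside the EdU-positive fractions.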